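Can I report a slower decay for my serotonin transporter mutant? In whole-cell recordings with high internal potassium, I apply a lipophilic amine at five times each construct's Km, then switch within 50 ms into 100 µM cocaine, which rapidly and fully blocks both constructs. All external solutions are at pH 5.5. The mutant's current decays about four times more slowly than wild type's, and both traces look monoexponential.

Yes. Slow tails are suspect when a lipophilic amine leaks back out of the cell into plain buffer and reactivates the transporter, which can happen even at pH 5.5. You switch directly into saturating blocker, so transporters are captured as they return outward and cannot rebind substrate.

Fit I(t) = A·exp(−kt) + B for each cell, compare k between constructs, and give the ionic conditions. Describe the mutant as having slower release or a slower conformational step, since this measurement alone cannot tell those apart.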